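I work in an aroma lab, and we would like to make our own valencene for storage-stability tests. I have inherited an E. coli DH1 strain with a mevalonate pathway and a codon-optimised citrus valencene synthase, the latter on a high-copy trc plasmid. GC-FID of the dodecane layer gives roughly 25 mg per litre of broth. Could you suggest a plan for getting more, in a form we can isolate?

What catches my eye is a whole mevalonate pathway feeding a synthase that relies on trc. That pairing can leave the cell short of the final enzyme even after codon optimisation. Farnesyl diphosphate (FPP) then accumulates and inhibits mevalonate kinase, so pushing the supply harder is unlikely to help.

I would start with T7, with modest expectations. Bacterial synthases can give around three times as much product this way, whereas a plant enzyme may add only a fifth. Too few enzymes have been examined to predict yours from its origin.

1. Obtain DH1(DE3). Your current host cannot transcribe from T7.
2. Give the valencene synthase its own ColE1-type plasmid with a T7 promoter. Carry the genes leading to FPP on medium-copy p15A under lacUV5.
3. Make a partner strain that differs only in having trc before the synthase. Grow the pair at a few IPTG levels before changing any nutrients. Inducer alone cannot balance the modules, since both respond to it.
4. Quantify valencene after one, two and three days. Multiply the concentration in the solvent by the solvent volume left after evaporation, then divide by the broth volume.
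5. Check soluble enzyme and FPP if you can. If enzyme and titre rise while FPP falls, synthase was scarce. If FPP remains high, look into poor folding or slow catalysis. If it is low and titre is flat, examine precursor supply and burden.
6. Grow the winner in 250 mL of Terrific Broth with 4% glycerol per one-litre flask, with 50 mL of nonane, at 30°C for 72 hours after induction. This recipe is serviceable, though you may improve on it.
7. Dry the organic layer, remove the solvent under reduced pressure and run a silica column in hexanes. You will find nonane far easier to strip off than dodecane.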